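Anyone staining meiotic yeast for RPA, which binds single-stranded DNA, might expect all the fluorescence to come from trimmed DNA ends. Some comes from clumps of uncertain identity, present even when trimming is blocked, so summing the nucleus should give too high an estimate.

Spectroscopists face something similar when light oxidises triarylamine amides. The infrared band whose loss signals hydrogen bonding is also reduced by radicals, probably through their association with unoxidised neighbours. Each readout collects more than its name admits.

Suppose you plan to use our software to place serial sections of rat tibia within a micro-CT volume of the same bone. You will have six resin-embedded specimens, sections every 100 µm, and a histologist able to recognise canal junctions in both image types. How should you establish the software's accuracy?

Checking a machine against an observer measures the shortcomings of both, and the result usually gets the machine's name. Mismatched junctions would add to your distances as radicals add to apparent bonding, so you might reject sound alignments.

In brain atlas work, observer error can be several times the software's. We recommend testing for this in bone, since repeated marking leaves consistent errors hidden. Cut virtual sections from your scan every 100 µm, distort them, alter their contrast and retain the transforms. Have your histologist mark about twenty junctions blind, and run the software unchanged. Use the known positions to report observer, software and combined errors individually, beside the combined error on real sections, and treat the simulated figures as optimistic because virtual slices resemble the scan more than real histology does.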